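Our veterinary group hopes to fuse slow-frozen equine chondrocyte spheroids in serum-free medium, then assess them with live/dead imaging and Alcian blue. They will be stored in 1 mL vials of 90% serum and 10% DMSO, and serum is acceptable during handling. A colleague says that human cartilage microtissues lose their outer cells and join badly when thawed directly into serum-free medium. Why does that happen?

Your colleague is right about human tissue. Surface cells die while overall viability stays fairly high, and fusion leaves enduring seams low in glycosaminoglycan. The best explanation for the seams is that dead cells get caught between neighbours. What kills them has two plausible answers: membranes might burst when surrounding protein suddenly falls, or DMSO might linger at toxic levels. Gradual washing helps on either account, so its success does not choose between them.

In horse spheroids, treat the same injury as something to anticipate and look for. Thaw at 37 °C and use equally warm solutions. Wash each vial's contents in 10 mL of DMSO-free 90% fetal bovine serum, soak for five minutes at 50% and five at 10%, then wash into serum-free medium.

Run directly transferred and never-frozen spheroids alongside. Inspect their rims by confocal imaging with an ethanol-killed control, and compare joint staining after fourteen days at 2% oxygen. Make the washes your default, dropping them only if direct transfer equals the never-frozen group.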